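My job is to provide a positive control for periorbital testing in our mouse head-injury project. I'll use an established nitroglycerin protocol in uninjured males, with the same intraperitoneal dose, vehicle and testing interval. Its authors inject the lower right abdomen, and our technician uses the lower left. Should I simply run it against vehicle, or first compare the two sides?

I'd be copying a dose while changing its entry point, and that matters when a stimulus acts on whatever lies nearby. With repeated head impacts, hits over bregma give facial allodynia, while hits about 5 mm forward leave near-sham thresholds despite equally slow righting.

For placement to matter like that, the two positions must act differently on the responsive tissue. Here there is no localised blow. Either injection enters the same peritoneal cavity, and the drug reaches the head through the circulation. A comparison of sides would spend mice for no useful information. I'll take the first option, with our usual injection technique, vehicle controls and blinded testing.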